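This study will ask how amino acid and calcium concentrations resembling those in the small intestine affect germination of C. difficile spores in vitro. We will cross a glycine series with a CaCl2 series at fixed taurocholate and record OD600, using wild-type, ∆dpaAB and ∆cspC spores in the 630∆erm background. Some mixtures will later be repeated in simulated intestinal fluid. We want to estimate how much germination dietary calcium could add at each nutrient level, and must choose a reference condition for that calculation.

A hasty analysis against a chelated reference would overstate calcium's contribution by counting relief of inhibition as stimulation. In HEPES/NaCl, these spores germinate with taurocholate and glycine without added calcium, even without their calcium dipicolinate store. EGTA inhibits them at only 2–10 µM, and because it disrupts every process using trace calcium, it cannot isolate a co-germinant effect.

**Reference.** At each glycine level, the reference will be ordinary, unchelated buffer, designated "no added calcium." The primary analysis will use store-free ∆dpaAB spores. Wild-type spores will be analyzed separately because the calcium they release stimulates neighbors.

**Benchmark.** Every plate will include 0.2% taurocholate and 50 mM glycine in 50 mM HEPES and 100 mM NaCl, pH 7.5, at 37°C. We expect ∆dpaAB spores to lose only 10–15% of their OD600 in an hour.

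**Calculation.** We will subtract the percentage fall of nongerminating ∆cspC spores to account for settling. The effect of added calcium will be the corrected fall with CaCl2 minus the corrected fall in the matching reference. Low glycine can hide the response, so weak or flat traces will be checked by SleC cleavage blot or time-lapse microscopy.

**Depletion.** Separate benchmark wells will receive an EGTA titration. At the lowest dose that largely blocks germination, we will compare no addition, EGTA, equimolar CaCl2, and both. These wells will address whether a trace metal is needed and will stay out of the calculation above.

**Simulated fluid.** The EGTA block is established for the benchmark conditions, and we will not assume it extends to this fluid. Before interpreting any depleted version, we will test one ∆dpaAB batch in treated and untreated fluid with identical germinants. Germination only in untreated fluid will mean that treatment created the negative.

**Reporting.** We will express every estimate as the effect of added calcium above the ordinary background.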